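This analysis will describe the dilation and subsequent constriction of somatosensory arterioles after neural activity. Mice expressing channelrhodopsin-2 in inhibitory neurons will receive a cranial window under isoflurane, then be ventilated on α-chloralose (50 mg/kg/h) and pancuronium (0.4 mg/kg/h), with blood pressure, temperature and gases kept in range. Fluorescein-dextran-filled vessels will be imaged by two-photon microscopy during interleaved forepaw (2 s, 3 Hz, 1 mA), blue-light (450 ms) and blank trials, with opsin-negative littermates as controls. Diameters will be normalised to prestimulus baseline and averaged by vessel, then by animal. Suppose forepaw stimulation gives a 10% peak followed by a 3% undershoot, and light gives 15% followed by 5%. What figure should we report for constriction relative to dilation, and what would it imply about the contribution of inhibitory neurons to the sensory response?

Dividing undershoot by peak, I get 3/10 for forepaw stimulation and 5/15 for light, so the two responses have nearly the same proportions.

I wonder whether anaesthesia could create the constriction, since α-chloralose alters inhibition and both stimuli share that background. It would have to generate most of the undershoot to overturn the description. That seems unlikely, because post-stimulus undershoots also occur in awake animals, and α-chloralose preserves neurovascular coupling comparatively well. Controlled physiology and blank trials also guard against drift. I'd expect anaesthesia to affect size and timing instead.

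I also have to ask how much similar shapes can prove. Light drives inhibitory neurons far more synchronously than a forepaw stimulus does, and different pathways could converge on the same vascular dynamics. Dividing the sensory amplitude by the optogenetic one therefore wouldn't measure their contribution.

I would report constriction as about 30% of dilation for forepaw stimulation and 33% for light, or roughly one third in both, under α-chloralose. Provided the opsin-negative mice show no light response, activating inhibitory neurons is sufficient to produce both phases. That is consistent with their contributing to the sensory response, but establishing necessity or their share would require silencing them during forepaw stimulation.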